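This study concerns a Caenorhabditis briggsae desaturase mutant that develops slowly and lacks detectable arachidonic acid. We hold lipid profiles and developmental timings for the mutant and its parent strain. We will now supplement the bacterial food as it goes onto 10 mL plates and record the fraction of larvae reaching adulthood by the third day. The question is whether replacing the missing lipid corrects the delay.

Our main comparison will be methyl arachidonate against solvent. In C. elegans fed this way, the free acid can miss a rescue that the methyl ester reveals, and the salt probably shares that weakness. Bacteria will receive 5 µL of 100 mM ester in ethanol per plate just before seeding, making 50 µM by agar volume. Controls will receive equal ethanol.

Because the advantage is unconfirmed in C. briggsae, we will titrate the ester and run the acid alongside. Failure of the acid alone will not count against a role for arachidonate.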